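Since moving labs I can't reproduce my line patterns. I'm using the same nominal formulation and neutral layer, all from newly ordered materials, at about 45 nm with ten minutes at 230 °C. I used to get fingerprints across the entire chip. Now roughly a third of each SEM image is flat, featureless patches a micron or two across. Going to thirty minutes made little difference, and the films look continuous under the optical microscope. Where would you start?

I'd start with the neutral layer. Flat patches among fingerprints are usually lamellae lying parallel to the substrate, and their survival at thirty minutes points to a surface preference. In order of likelihood:

1. The new neutral polymer has a different composition. A few percent styrene can matter, so compare the lot certificates, including end group or crosslinker content, and try compositions about five points either side.

2. It isn't grafting or crosslinking fully. Clean the wafer with oxygen plasma just before coating, bake under nitrogen, and check the hotplate's real surface temperature. A brush should typically leave about 4 to 7 nm after a toluene rinse.

3. The new diblock has a different period, making 45 nm favourable for parallel lamellae. Compare the pitch with your old images and try 35 to 55 nm in 5 nm steps.

The quickest test, if you can get any old material, is four chips crossing old and new neutral layer with old and new diblock. If even the all-old chip fails, look at the new lab's cleaning and baking. Otherwise, check the rinsed layer's thickness and run the thickness series, which may also give you a usable stopgap.

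Scan one patch by AFM too, since micron-sized dewetting can be missed optically. A drop to the substrate would send you back to cleaning and grafting.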